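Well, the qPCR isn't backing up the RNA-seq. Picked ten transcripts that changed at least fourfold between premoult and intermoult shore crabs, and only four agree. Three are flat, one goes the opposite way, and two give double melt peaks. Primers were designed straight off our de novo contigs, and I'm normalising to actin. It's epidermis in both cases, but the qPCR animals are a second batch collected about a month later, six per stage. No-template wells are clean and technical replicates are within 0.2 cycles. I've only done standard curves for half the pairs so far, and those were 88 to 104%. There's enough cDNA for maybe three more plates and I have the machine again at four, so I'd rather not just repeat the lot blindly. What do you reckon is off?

My best bet is actin, with a separate primer problem in the two double-peak assays. Your replicates and blanks argue against pipetting error or reagent contamination.

1. Actin often changes over the moult cycle, and attached muscle adds variation. If it rises in premoult, induced genes look flat or even reversed. Compare its raw Cq between stages now: with equal RNA input, a gap of a cycle or more is suspicious. Also plot qPCR against RNA-seq log2 fold changes for the eight clean assays. A shared offset points to the normaliser, and the fix is new references.

2. The batches may differ in substage. Epidermal expression swings sharply from early to late premoult, so check any setal staging records and plot each crab separately. Check the original counts too, in case one animal drove a hit.

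3. The primers may measure something other than the transcript that changed. BLAST them against the whole assembly and inspect read coverage for chimeras. Sites shared between isoforms or paralogues can flatten a real difference, so redesign in unique regions. Run the double-peak products on a 2% gel, and redesign if there are extra bands.

Before four, pick three reference candidates that are steady in your RNA-seq. EF1-alpha and ribosomal protein genes are worth checking, especially if someone has suitable primers. Run those plus actin on all twelve crabs in duplicate, dropping to two candidates on a 96-well plate to leave room for controls. If you have no primers yet, use today's slot for the missing standard curves on clean assays and no-RT controls, since water blanks won't reveal genomic DNA. Use pooled cDNA sparingly.

You can then renormalise your existing Cqs to the geometric mean of the best two references without rerunning the targets. Save the last plate for remaining disagreements, including cDNA from the sequenced RNA if any survives. Agreement in those samples alone points to the animals, while disagreement in both points to the assay or contig.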